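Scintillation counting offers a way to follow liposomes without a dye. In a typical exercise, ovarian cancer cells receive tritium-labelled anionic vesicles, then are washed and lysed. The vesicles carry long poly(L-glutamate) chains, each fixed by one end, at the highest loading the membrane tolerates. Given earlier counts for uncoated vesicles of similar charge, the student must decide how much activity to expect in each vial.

Counts arise from vesicles that cells have bound or internalised, so obstructing contact lowers them. Uncoated counts are therefore no guaranteed minimum. Densely end-grafted poly(L-glutamate) can act as a shield: provisionally expect background plus one tenth of the uncoated net counts. Adsorbing it over a polycation can instead multiply association about tenfold.

These estimates are limited to one ovarian line, and grafted hyaluronan can enhance uptake in CD44-rich liver cancer cells. Always assay coated and uncoated vesicles together below saturation, subtract blanks, and compare net counts per unit of activity added.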